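An interaction often looks feeble once you strip away its surroundings. Antibodies make white blood cells engulf live malaria parasites at doses far below those needed for beads bearing the parasite's coat protein. Possibly the dense natural coat captures antibody better.

Likewise, a mutant of the gene activator EWS/FLI can barely work on an isolated DNA repeat, yet work well on the whole promoter containing it. Neighbouring factors may help. Each simplified test understates an activity.

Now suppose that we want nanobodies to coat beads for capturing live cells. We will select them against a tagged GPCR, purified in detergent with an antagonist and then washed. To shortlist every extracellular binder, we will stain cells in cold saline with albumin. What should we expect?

Ask what the target has met during preparation that the test omits, since losing a helper can hide binding. Our counterpart of the coat or promoter is the occupied pocket, and this time it's the cell that lacks something. Expect a shortlist that may be too short.

Clones selected on supposedly empty receptor can need a ligand to bind cells, perhaps because traces remained during selection. So before discarding any, compare vehicle, the exact purification antagonist, an agonist and two other antagonists. Preincubate at 10 µM, and maintain saturation, usually 5 µM, through every wash and the reading. Any clone rescued this way will need its drug in the capture buffer too.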